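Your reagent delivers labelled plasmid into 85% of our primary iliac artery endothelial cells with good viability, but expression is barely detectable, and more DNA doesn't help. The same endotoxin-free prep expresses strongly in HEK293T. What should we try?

Try the TBK1/IKKε inhibitor MRT67307, since DNA sensing, which is weak in HEK293T, is probably suppressing expression. Use only 100 ng plasmid per 24-well. Add 5 µM inhibitor with the complexes and again when you rinse them off at four hours. Wash it out at 24 hours and compare with inhibitor-free wells at 48. Verify recovery before studying inflammation, autophagy or metabolism.

Plasmid may also stall before the nucleus, since the label counts endosomal and surface DNA. Test modified GFP mRNA alongside, at 250 to 500 ng with an mRNA-compatible reagent, and read it the next day. If only mRNA works, use it for transient experiments. If you need plasmid, try dividing cells at 60 to 70% confluence without heparin, or nucleofection. Compare CMV with EF1α too, using unlabelled plasmid because labelling can reduce expression.

If mRNA also fails, suspect endosomal trapping and switch to electroporation. Lentivirus is the dependable fallback, especially for lasting expression.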